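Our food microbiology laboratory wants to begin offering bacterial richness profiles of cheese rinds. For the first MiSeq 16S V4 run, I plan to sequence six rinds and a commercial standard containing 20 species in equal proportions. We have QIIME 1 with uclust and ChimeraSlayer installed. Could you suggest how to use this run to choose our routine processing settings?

A rushed report could credit your standard with hundreds of taxa, or show exactly 20 after a filter so severe that some true species have gone. Your software can greatly inflate such standards, and reference-based uclust does not escape this.

Begin by making duplicate libraries of three rinds. After clustering, exclude singletons and doubletons, followed by OTUs holding less than 0.005% of all reads. Tick off each species on the supplier's list.

You may well still see between 100 and 175 OTUs. If so, inspect the unexpected ones for chimeras and contamination, and replace uclust with a denoiser, UPARSE or mothur. Changing software usually removes most of the excess.

Then have someone code the rind duplicates, and compare thresholds above and below 0.005% on those and the standard. Relax any threshold that loses a listed species or a repeatable rind sequence that cannot be traced to an artefact or contaminant. Check differences between rinds after rarefying too.

Make the light filter your routine setting, and go stricter only if rind losses are mostly sporadic and your conclusions stay unchanged.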